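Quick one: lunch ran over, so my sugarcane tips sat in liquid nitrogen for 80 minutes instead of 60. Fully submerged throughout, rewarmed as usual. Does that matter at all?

No, that doesn't matter. At liquid nitrogen temperature, metabolism and ice growth have effectively stopped, so an extra 20 minutes won't change survival or virus elimination. The 60 minutes is just a convenient convention.

The steps where timing counts are cryoprotectant exposure, rewarming and unloading. Note the 80 minutes in your records and carry on with recovery as usual.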